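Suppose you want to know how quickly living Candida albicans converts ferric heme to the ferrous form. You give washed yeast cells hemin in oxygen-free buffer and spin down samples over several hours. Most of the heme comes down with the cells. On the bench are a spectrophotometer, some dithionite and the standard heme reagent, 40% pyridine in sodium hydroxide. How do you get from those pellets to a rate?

You will be tempted to put that reagent straight on the pellet. If you do, the ferrous signal at 557 nm climbs over time, and you credit the yeast with too much reduction. At 10% or 20% pyridine, it holds fairly steady. The stronger reagent may break cells open, though that is unproven.

So the number to write down is ten. Extract with 10% pyridine in 0.2 M NaOH, made that day, deoxygenated and free of ferricyanide. Stay in an anaerobic chamber, since even a minute of air costs you signal.

A workable routine is to resuspend the pellet in 600 µL for one to two minutes and spin at full speed. With the cells gone, combine 500 µL of supernatant, 125 µL of phosphate-buffered saline and 375 µL of the 40% reagent. You now have 20% pyridine. Seal, scan, add dithionite and scan again.

After blank and baseline correction, divide the first 557 nm reading by the second and multiply by 100. Plot that percentage against incubation time, and the slope is your rate.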